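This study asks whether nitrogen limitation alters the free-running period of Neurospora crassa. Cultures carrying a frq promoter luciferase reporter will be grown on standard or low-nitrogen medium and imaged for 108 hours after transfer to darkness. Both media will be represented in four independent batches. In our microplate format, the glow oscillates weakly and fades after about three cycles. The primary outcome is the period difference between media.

Rationale. In brief, weak rhythms, changes in wave shape can masquerade as changes in period. One estimator may indicate significant shortening while another indicates significant lengthening, so no single test will determine our conclusion.

Processing. After discarding spikes and the initial 12 hours, we will detrend with a centered 24-hour moving average, smooth over three hours, and retain hours 24 to 96.

Estimation. Period will be derived separately from an exponentially damped cosine and from the mean time between successive maxima, minima, ascending mean-crossings and descending mean-crossings. These five values will never be combined.

Testing. For each estimator, medium labels will be permuted 10,000 times within batches, and the difference in means assessed at a Bonferroni threshold of 0.01.

Interpretation. Every difference will be tabulated. Concordant directions will be reported with their range, whether or not all reach significance. A finding from one estimator will be provisional. Significant findings of opposite sign will be declared unresolved and dependent on method. Since evidence for such reversals is limited and may not extend to fungi, we will check the outcome with a second clock reporter.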